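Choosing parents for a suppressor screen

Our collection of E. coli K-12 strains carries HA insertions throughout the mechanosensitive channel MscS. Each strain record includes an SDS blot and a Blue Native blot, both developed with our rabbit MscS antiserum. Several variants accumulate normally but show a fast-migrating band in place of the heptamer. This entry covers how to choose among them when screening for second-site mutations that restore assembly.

Every assembly call in these records rests on one antiserum. Even a polyclonal can show a small species clearly while missing the same mutant's heptamer, so a chosen parent might have nothing to suppress.

1. Verify membrane delivery and detergent solubility, since protein lost earlier never enters the gel.
2. Blot one extract on duplicate native gels, using antiserum for one and anti-HA for the other, because either may miss a complex. Include untagged, null and functional tagged strains to establish specificity.
3. Titrate both antibodies on native blots and vary the exposure, as SDS dilutions may be too weak.
4. Patch-clamp each variant and test rescue from osmotic downshock in a channel-deficient host, because both antibodies can fail together.
5. Choose parents that show only smaller forms with both probes and a matching functional defect. These support impaired assembly or stability.
6. Set aside the rest. A specific heptamer band means some complex already forms. Activity without that band could reflect a hidden, scarce or detergent-sensitive complex, or an active smaller species.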